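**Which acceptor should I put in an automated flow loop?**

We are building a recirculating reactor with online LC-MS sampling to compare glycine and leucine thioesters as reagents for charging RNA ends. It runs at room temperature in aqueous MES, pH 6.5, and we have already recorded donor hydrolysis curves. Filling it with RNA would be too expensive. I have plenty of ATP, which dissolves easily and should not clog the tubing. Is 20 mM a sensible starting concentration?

**Best answer:** Fill the loop with unprotected adenosine, at 2 mM if clogging worries you. ATP, ADP and AMP all react poorly with these donors, so a useful reagent could look dead. The suspected cause is their extra negative charge, which makes the diol harder to deprotonate. An RNA end has only a singly charged diester beside it and behaves much like the nucleoside. Very little acyl group ends up on adenosine's exposed 5′-hydroxyl.

Circulate it with 200 mM free-amine thioester in 0.5–1 M MES for a day or longer. Divide the summed 2′-, 3′- and bis-esters by total adenosine species. Calibrate against H1′ NMR integrals, because these compounds need not ionise equally. A run with 2′-deoxyadenosine should give next to nothing.

Experience varies between labs, so test ATP and adenosine side by side in vials before committing the reactor. Finally, confirm your preferred donor on a labelled RNA duplex, using a cold denaturing gel near pH 5, particularly if the two donors finish close together.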